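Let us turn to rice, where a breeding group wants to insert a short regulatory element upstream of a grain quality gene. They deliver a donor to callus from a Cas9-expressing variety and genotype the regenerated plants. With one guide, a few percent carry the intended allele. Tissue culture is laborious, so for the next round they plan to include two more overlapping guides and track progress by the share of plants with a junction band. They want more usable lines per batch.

Their plan assumes that more guides mean more cuts, and that more junction bands mean more usable plants. Either assumption can fail. In Arabidopsis, supplementing an already efficient guide can leave cutting unchanged and make precise insertions several times rarer, while junction bands remain common. Perhaps Cas9 is saturated, or overlapping complexes hinder repair. Neither explanation is established.

Does rice behave that way? We cannot assume so. The evidence is narrow even in Arabidopsis, and different groups get different answers, so you would check.

Keep the one-guide construct as your default and run the three-guide version next to it. Measure indels in both. Count a success only when primers beyond both homology arms recover the correct full-length allele, and compare those counts using Fisher's exact test. Switch only if that yield improves, which is more plausible where single guides target poorly.

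Finally, size the batch from the precise rate, p. About 3/p independent transformants give a 95% chance of at least one success, so at 4% you would regenerate 75.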